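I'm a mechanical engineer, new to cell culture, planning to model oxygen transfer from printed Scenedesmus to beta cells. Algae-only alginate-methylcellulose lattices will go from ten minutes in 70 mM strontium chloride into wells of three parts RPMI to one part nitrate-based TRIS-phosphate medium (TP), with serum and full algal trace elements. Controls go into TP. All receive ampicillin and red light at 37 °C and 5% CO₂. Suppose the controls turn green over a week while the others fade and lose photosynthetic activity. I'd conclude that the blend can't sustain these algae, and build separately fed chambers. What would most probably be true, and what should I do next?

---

You want to know whether the blend sustains algae, but you would be recording whether it sustains algae that have just been extruded and soaked in strontium. Before equating those, I'll look at what the controls settle. If they turn green, then 37 °C, red light, ampicillin and printing are all tolerable, at least in TP.

Could the blend simply starve them? That seems unlikely. It contains nitrate, phosphate, magnesium and full trace elements, with plenty of CO₂. Glucose from RPMI can reduce chlorophyll, though Scenedesmus generally grows well on glucose in light. Salt is a more serious candidate, since the blend is much saltier than a freshwater medium, but healthy green algae can often acclimate to that level.

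Yours may not be healthy on arrival, though. They go from shear and a concentrated crosslinking bath straight into sustained osmotic stress, while the controls recover in their familiar medium. The lattices also carry free strontium into a blend rich in phosphate and bicarbonate, where it could precipitate around the cells more heavily than in TP. Either effect would spare the controls and look just like an unsuitable medium, yet neither would require permanently separate feeding. Separate chambers would also lengthen the oxygen diffusion path you care about.

So I think it more likely than not that the blend can sustain these algae, and that the fading would come from moving them into it directly after crosslinking. I'm less sure which stress would dominate.

Hold off on the chambers. Rinse the lattices, let them recover in illuminated TP for several days until they are greening, then move them into the blend and follow oxygen production for a week beside directly transferred lattices. Also grow unprinted algae in the blend to test the medium alone. Separate feeding becomes justified if the recovered lattices fade too, especially if the free cells fail with them.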